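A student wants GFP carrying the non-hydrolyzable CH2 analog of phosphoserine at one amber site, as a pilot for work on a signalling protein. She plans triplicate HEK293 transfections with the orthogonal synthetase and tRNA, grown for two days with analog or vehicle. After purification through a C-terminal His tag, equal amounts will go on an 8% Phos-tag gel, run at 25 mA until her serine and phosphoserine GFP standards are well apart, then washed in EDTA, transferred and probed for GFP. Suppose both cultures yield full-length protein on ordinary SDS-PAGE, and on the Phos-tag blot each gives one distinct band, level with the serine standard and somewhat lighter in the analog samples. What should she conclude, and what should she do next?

Full-length GFP in the vehicle cultures shows that the amber codon is being read without the analog. The likeliest source is the cells' own phosphoserine, an intermediate of serine synthesis and the natural substrate for this kind of synthetase. Once incorporated, it can be dephosphorylated, leaving ordinary serine GFP. Misreading with another amino acid would give much the same band. Either route could also operate in the analog cultures.

It is tempting to conclude that the analog never went in, and poor uptake of such a charged compound makes that possible. However, the blot shows only protein that entered the gel, stayed in a band and reached the membrane. The analog cannot plausibly have been converted to serine, because phosphatases cannot cleave its carbon-phosphorus bond. Nor is it likely to be hiding in the serine band, since a phosphonate should bind Phos-tag, although its mobility need not match the phosphoserine standard.

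The lighter band therefore deserves attention. Lower expression would not explain it, because equal amounts of purified protein were loaded, and truncated products lack the His tag. Loading error or a larger share of contaminating protein could, but so could an analog-bearing fraction that smeared, stalled near the top or transferred poorly despite the EDTA wash. A modest difference on a blot is weak evidence, yet there is a real risk that the desired product is precisely what has gone undetected.

She should conclude that background suppression is substantial and that analog incorporation remains unresolved. Before changing the cells or constructs, she should submit the existing analog and vehicle preparations for intact mass measurement alongside her standards. A species about 78 Da above serine GFP, present only with analog and retained after phosphatase treatment to distinguish it from phosphoserine at 80 Da, would establish incorporation and indicate roughly how much background must be removed before moving to the signalling protein.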